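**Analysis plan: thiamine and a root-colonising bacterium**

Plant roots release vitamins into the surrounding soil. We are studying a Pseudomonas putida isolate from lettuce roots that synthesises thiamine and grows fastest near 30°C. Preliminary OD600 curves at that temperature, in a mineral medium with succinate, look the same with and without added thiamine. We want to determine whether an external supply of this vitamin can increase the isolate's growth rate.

Temperature will be the main additional factor. Internal synthesis may meet demand at the optimum but limit growth elsewhere, so the preliminary curves cannot exclude an advantage.

We will run supplemented and unsupplemented cultures at 20, 30 and 35°C before trying longer starvation of the inoculum. Cells will be washed and heavily diluted into medium made from thiamine-free components. Where available, a thiamine synthesis mutant will verify that the medium cannot support growth without supplementation.

Recording will last at least lag + doubling time × log2(target OD/starting OD), estimated for the slowest condition. Each well's doubling time will be ln2/slope, from a linear fit of ln(blank-corrected OD) against time in exponential phase. We will estimate the thiamine effect separately at each temperature and state the medium used.

The precedent, biotin in Staphylococcus aureus, is limited and inconsistent between laboratories. We therefore will not assume that cooling helps here, and will verify any difference with fresh, independent cultures. A negative conclusion will apply only to the conditions tested.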